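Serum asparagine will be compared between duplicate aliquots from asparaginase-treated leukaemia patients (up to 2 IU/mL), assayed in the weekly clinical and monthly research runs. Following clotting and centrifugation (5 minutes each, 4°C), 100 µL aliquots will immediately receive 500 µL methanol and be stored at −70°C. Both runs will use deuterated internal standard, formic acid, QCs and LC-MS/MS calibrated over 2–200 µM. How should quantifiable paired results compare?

The sera contain active drug, and the research aliquots will wait several weeks longer than the clinical ones. At 2 IU/mL, asparaginase has the capacity to hydrolyse roughly 2 mM substrate per minute at 37°C, so the comparison depends on stopping it thoroughly.

For the monthly results to read lower, the enzyme would have to keep working after the quench. Five volumes of methanol give about 83% solvent, which denatures and precipitates it, and storage at −70°C leaves no realistic scope for turnover. During preparation, the extract is still rich in methanol and is also acidified. Continued breakdown is therefore not a credible source of disagreement. Any loss during the ten cold minutes before quenching occurs before the serum is split, and so affects both aliquots equally.

Quantifiable pairs should agree within ordinary between-run precision, roughly 10–15% and up to about 20% near the 2 µM limit, with no systematic fall in the monthly results. The deuterated standard corrects for recovery and ionization differences, and the QCs will show any calibration shift between runs.

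We will plot paired results and their percentage differences, expecting a slope near one and a mean difference near zero. Many samples taken during effective treatment will be below 2 µM, and these will be reported as such and left out of the numerical comparison. Agreement among the remaining pairs will support using the two runs interchangeably.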